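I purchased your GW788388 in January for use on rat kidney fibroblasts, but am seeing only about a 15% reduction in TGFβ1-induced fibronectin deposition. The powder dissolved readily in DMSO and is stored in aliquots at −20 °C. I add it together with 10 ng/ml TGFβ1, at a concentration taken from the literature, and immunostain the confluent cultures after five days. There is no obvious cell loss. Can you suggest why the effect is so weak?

The likeliest cause is incomplete inhibition over five days against a high TGFβ1 dose.

- To improve the block, try 1, 3 and 10 µM with 2 ng/ml TGFβ1. Pretreat for an hour, match the DMSO, and renew both every 48 hours.
- Background fibronectin may mask the effect, as confluent cells assemble it from serum. Use 0.5% serum and subtract the unstimulated signal before calculating inhibition.
- Staining may be saturated, so reduce the exposure and fix at 48 to 72 hours.

To distinguish these, blot for pSMAD2 at one hour and at the endpoint. Sustained suppression usually points to the readout, while a returning band suggests more frequent dosing. If 10 µM fails at one hour, please send us the lot number and blot so we can investigate.

Above about 10 µM, GW788388 can stop suppressing collagen remodelling. This may not apply to fibronectin, but if you dose that high, compare lower doses and include inhibitor-only wells.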